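A response that reaches its maximum on little activity conceals differences above that level. Bacteria that need a transporter to survive can grow with feeble replacements in an engineered selection strain, possibly because survival there demands little transport. Many of those replacements fail when the pathway runs under its native control.

Similarly, prostate cancer cells given an androgen receptor blocker are slower to form stress granules, clusters of RNA and protein, when the receptor is knocked down. Mild stress reveals the delay, but strong stress hides it, probably by overriding the receptor's contribution.

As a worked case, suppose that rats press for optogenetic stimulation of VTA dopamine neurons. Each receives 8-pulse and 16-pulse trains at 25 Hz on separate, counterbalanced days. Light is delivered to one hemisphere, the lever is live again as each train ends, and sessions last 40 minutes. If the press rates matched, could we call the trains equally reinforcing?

Continuous availability is a generous condition, like the selection strain or the strong stress, and may let a weak input produce full output. Pressing corresponds to growth or granule formation. Matching rates might therefore reflect only the rats' top speed, overstating the shorter train's strength.

In mice, immediate re-arming can leave 4, 8 and 16 pulses near one ceiling, while a 1 s lockout separates them. For rats this is only a suspicion, and laboratories differ: 3 s waits can suppress mice, yet gradually trained rats can tolerate 20 s intervals.

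Before claiming equality, pilot a 1 s lockout from train offset against immediate re-arming. Lengthen it if both rates stay high, and shorten it if both collapse. Also pilot random ratios of 5–10 presses per reward, which can distinguish 20 from 50 Hz in rats, to see whether they separate durations without extinguishing pressing.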